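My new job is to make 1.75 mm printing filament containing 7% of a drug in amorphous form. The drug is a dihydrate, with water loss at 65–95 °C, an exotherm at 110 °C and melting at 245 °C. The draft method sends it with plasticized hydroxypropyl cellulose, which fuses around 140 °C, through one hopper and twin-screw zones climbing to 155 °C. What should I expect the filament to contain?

Laying those temperatures out along the barrel, I see a gap between the drug's transitions and the carrier's. Anything metastable that forms on the near side of such a gap may never get across it, because further heating helps it find a stable arrangement.

If that exotherm is recrystallization, drying probably leaves a disordered drug that reorders 30 °C before the polymer fuses. I'd then expect anhydrous crystals in the filament, and we might wrongly decide that 7% is unattainable. I only know this behaviour from carbamazepine, so I'll check the exotherm by diffraction on heated samples.

If it holds up, I'll give the hydrate its own feeder. Polymer and plasticizer will melt upstream and cool to a measured 90 °C or so, and the drug will enter with a 90° kneading block immediately after it. First I need rheology to show that the carrier can manage roughly 1,000–10,000 Pa·s there. I'll hold the die near that temperature too, and compare thin sections under polarized light against filament made identically from anhydrous drug.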